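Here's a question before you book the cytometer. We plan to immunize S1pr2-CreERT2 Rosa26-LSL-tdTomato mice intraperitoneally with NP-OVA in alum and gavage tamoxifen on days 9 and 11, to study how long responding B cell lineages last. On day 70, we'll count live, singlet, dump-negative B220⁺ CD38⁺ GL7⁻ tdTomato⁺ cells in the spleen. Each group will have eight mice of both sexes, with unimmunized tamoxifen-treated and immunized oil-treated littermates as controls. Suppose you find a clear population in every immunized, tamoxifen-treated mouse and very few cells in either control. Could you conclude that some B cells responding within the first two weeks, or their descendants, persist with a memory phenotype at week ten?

We need tdTomato on day 70 to mean that a cell or its ancestor responded early, so let's see how else we could get red cells. Immunization expands S1pr2-expressing cells, giving tamoxifen-independent recombination more opportunities, but the immunized oil controls share that expansion and are nearly empty. Tamoxifen will also label spontaneous and gut germinal centers, whose progeny can reach the spleen, but we would see those in the unimmunized controls. Our population therefore requires both immunization and tamoxifen.

Next we have timing. Tamoxifen and its active metabolites linger for a few days, so labeling after the day 11 dose may tail off around or slightly beyond day 14. For that to undermine us, essentially all the surviving cells would have to come from B cells first activated after two weeks, as the drug faded, with none from the established response present at peak exposure. That is implausible. Tamoxifen could also alter the size of the response relative to oil, but we are only claiming that some cells persist.

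Could alum have recruited cells that recognize neither NP nor OVA? It could, and that would matter if we called them antigen-specific, but they would still be responders to the immunization. Similarly, a lingering germinal center could have exported some of our cells just last week. Since the label is inherited and we said “or their descendants,” we need no individual cell to have rested for two months.

Finally, we look at the gate. CD38⁺ GL7⁻ excludes germinal center cells, while the singlet and dump gates deal with labeled follicular helper T cells stuck to B cells. Naive B cells share this surface profile, but the immunization-dependent label supplies the activation history. We say “memory phenotype,” so we owe no recall experiment.

With that result in every mouse, there is little risk in the conclusion as worded, and we can book the cytometer as planned.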